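Fluorescent fusions are meant to show where a protein sits on a bacterial spore. When they are supplied on plasmids, almost every spore may carry the resistance marker while many stay dark. The reason is unknown, but labelling also needs expression, maturation and attachment.

A fluorescence ratio is often used to show that stored algae are still photosynthesising. It can remain healthy after measurable electron transport has ceased, since it does not test sustained operation in light. Both checks confirm a prerequisite and overcount the successes.

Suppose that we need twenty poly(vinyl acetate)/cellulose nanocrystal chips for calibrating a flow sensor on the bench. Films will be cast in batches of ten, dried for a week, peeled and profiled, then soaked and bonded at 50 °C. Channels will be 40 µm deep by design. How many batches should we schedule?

A good profile is our resistance marker, and carrying liquid after sealing is the performance it leaves untested. Two batches could look sufficient and still leave us weeks behind. Unlike the algal case, this calls for a change in preparation as well as measurement. Cast channels in this composite retain just 25–50% or so of their depth once soaked and bonded, whereas films pressed before demolding hold their shape.

1. Schedule about five batches, provisionally expecting half of the pressed chips to work and allowing spares for sectioning.
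2. Press each dried film on its mold, between PTFE sheets, at 90 °C for one hour. Press the covers too.
3. Demold, soak overnight, and bond at 50 °C for 15 minutes.
4. Section spare chips to obtain the sealed depth.
5. Count a chip towards the twenty only if air pushed through it under water escapes at the outlets alone.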